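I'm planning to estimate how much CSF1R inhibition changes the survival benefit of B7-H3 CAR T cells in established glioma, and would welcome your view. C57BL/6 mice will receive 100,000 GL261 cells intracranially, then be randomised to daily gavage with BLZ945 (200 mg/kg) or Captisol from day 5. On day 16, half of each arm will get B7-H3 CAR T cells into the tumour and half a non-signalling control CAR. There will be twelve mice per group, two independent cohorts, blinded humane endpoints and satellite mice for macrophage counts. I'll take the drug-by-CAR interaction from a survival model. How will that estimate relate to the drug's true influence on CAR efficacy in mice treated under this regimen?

The obvious reading is that the interaction estimates how much BLZ945 changes the CAR's benefit under this regimen. You have all four groups of a factorial design, so you can compare the benefit of active over control CAR in drug-treated mice with the same benefit in vehicle-treated mice. Any survival effect of the drug alone is accounted for by its control-CAR group.

What might undo this is the wait until day 16. GL261 tumours will be well established by then, and larger tumours are harder for T cells to control. If depleted mice waited longer than vehicle mice, that extra growth could masquerade as a drug effect. Here, however, every group is implanted and injected on the same schedule, so the delay is shared. BLZ945 could itself change tumour size by day 16, but that would be a consequence of the randomised treatment, and therefore part of the influence you want to measure. It would matter for a claim that macrophages act directly on the T cells, which is a different question.

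The late start may make the CAR benefit modest in both arms, and interactions are estimated less precisely than main effects. With equal groups, the interaction's standard error is roughly twice that of a main effect, so report its confidence interval. Allocate the CAR treatments randomly on day 16, count survival from that day, stratify by cohort and report any earlier losses by arm. In a Cox model, the result is a ratio of hazard ratios, with a value above one meaning that BLZ945 weakens the CAR's benefit. The satellite mice will show how much macrophage depletion accompanied it.

The straightforward reading holds. Your estimate should reflect the drug's true influence on CAR efficacy under this regimen, within sampling error, and the shared delay does not bias it.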